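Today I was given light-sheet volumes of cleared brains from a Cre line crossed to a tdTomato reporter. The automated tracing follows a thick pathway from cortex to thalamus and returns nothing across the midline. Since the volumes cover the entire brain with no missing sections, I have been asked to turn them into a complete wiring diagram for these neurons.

Imaging everything cannot recover axons too faintly labeled to see. The thick pathway only proves that I can detect bundles, and with both sides red, crossed branches would look local. Before omitting a connection, I need large, one-sided injections of a strong Cre-dependent GFP virus, sampling several source areas. After three to four weeks, I will verify that green somata are red and correctly confined, then inspect the opposite cortex as well as the midline. How often reporters miss pathways is unknown, so I will compare the two colors myself.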